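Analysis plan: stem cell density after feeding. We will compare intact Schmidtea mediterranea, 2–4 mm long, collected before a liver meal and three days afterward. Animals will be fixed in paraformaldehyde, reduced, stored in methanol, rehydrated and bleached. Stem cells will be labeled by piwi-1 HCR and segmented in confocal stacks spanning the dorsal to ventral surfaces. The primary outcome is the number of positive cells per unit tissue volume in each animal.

Preparation. Bleached animals will receive DEEP-Clear S1 for 30 minutes at 37°C, because segmentation requires interior cells to be both labeled and bright. Conventional proteinase K digestion chiefly addresses penetration and contributes nothing on top of S1, so it will be omitted.

Labeling. After rinsing and prehybridization, probes will be applied at 10 nM for two hours at 37°C. Four 30-minute washes will follow at about 23°C, where we expect roughly three times the signal retained at 37°C. Overnight amplification will use 60 nM of each hairpin. Washed, post-fixed and quenched specimens will be mounted in ProLong Glass to prevent drift. Scale S4 is excluded because it abolishes the signal.

Validation. This preparation rests on limited evidence that does not establish counting accuracy. We will therefore plot cell intensity against depth at fixed settings and compare automated with blinded manual counts in the deepest single planes. Irradiated and no-probe animals will test specificity under the cooler washes.

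Comparison. Once validation passes, we will report the difference in mean density with its 95% confidence interval.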